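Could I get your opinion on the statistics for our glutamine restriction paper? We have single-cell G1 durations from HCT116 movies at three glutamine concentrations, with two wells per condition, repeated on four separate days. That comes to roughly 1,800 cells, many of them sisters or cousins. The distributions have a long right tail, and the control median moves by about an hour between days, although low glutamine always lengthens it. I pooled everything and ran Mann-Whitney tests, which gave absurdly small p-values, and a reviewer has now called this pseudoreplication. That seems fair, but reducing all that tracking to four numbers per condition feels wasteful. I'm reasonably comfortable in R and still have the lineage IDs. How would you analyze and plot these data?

I'd fit a mixed model to log G1 duration, which uses every cell while testing the glutamine effect against its consistency across days. Taking logs tames the tail and gives you fold changes.

With lmerTest loaded, glutamine as a factor, and unique IDs for wells and founder lineages, use:

fit <- lmer(log(G1) ~ gln + day + (1 | day:gln) + (1 | well) + (1 | lineage), data = d)

- Make day a factor too. It absorbs the baseline shifts, and four levels are too few to estimate a variance well.
- The day:gln term lets the effect vary between experiments, which is central to answering the reviewer. Keep it even if its variance is estimated as zero.
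- The well and lineage terms account for shared environment and related cells.

Use emmeans for Dunnett comparisons against control with Kenward-Roger degrees of freedom, and report ratios of geometric means with 95% confidence intervals. Expect roughly six degrees of freedom, as hundreds would suggest a misspecified model.

As a check, average log G1 within each well, then across duplicate wells, and fit lm(meanlog ~ gln + day) to those twelve values. It should agree closely, and is a sound fallback if the mixed model misbehaves. This wastes less than you fear, because all that tracking makes each value precise. Avoid a paired Wilcoxon test, since four pairs cannot give a two-sided p below 0.125.

For the figure, make a SuperPlot with faint individual cells on a log axis, overlaid with each day's geometric mean, colored by day and joined across concentrations. Put the fold changes and intervals alongside, and give the numbers of days, wells, lineages and cells. Cumulative distributions for each day would show the tail nicely in a supplement.

Finally, check for cells still in G1 when tracking ended, because dropping them probably understates your effect. If they are common, show Kaplan-Meier curves and fit the same structure as a censored lognormal model in brms.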